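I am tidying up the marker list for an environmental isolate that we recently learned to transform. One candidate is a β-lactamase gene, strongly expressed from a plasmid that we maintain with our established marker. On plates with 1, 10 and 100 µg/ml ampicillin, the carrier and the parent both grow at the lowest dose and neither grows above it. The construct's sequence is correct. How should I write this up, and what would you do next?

Write "no selection on ampicillin agar at these doses; carbenicillin and broth untested", and keep the gene. A marker can fail with one drug on plates yet work with a relative or in liquid. Next, compare carrier and parent on each drug, in both agar and broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Your tenfold jumps could easily hide a usable range, which may span less than twofold. Look for doses where only the carrier grows, then confirm them with fresh transformants and a no-DNA control.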